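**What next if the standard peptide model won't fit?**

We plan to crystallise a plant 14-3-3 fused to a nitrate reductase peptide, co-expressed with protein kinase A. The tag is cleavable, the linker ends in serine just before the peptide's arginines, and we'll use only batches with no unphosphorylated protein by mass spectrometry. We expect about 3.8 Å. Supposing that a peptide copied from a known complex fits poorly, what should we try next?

**Best answer.** Most people would blame incomplete phosphorylation, but your batch selection covers that.

I'd question the assumption that your modifying step has only one outcome. Active reagents can alter additional groups, creating forms that get through the usual checks. For instance, excess iron in an oxygenase assay can turn a peroxide product into an isomer of the same mass, probably by breaking its oxygen–oxygen bond.

Your extra reactivity would come from the kinase, acting on the linker. Intact mass won't locate a phosphate, and forcing the model to fit could assign linker contacts to nitrate reductase.

There is limited evidence that this kinase phosphorylates linker serines with arginines downstream, and that 14-3-3 can bind them in reverse. For your plant protein it's only a suspicion, so test it. Delete the peptide and recalculate the maps. Trace from the end of each nearby folded domain, including symmetry mates, and count residues to the phosphate. A continuous path too short for your motif points to the linker. Refine each feasible site in both directions under identical settings. Then replace every linker serine and threonine with glycine or alanine. If the linker was binding, the density should change.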